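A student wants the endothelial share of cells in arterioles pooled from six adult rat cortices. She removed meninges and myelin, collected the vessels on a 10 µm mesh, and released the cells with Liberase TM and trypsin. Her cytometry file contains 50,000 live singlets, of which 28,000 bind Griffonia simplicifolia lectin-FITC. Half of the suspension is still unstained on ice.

Start with the vessel wall. An arteriole has an endothelial lining wrapped in smooth muscle, so its digest contains E endothelial cells, S muscle cells, M myeloid cells and O others:

N = E + S + M + O.

Let L be the lectin-positive count. Taking L/N as the endothelial share assumes L ≈ E, an expectation carried over from mouse brain. In rat arterioles treated with these enzymes, however, the lectin stains smooth muscle and leaves CD31-positive cells dark. Thus L ≈ S, and her 56% is presumptive smooth muscle. Calling it endothelium counts the wrong cells and could inflate the answer twofold or more.

Subtraction cannot recover E either, because N − L still includes M and O. She must stain the remaining suspension with lectin, anti-CD31 and anti-CD11b in separate colors, then calculate:

Endothelium (%) = 100 × CD31-positive, CD11b-negative cells / live singlets.

That tube also tests the premise, which rests on sparse evidence and is inconsistent across labs. Distinct lectin and CD31 populations support it, whereas extensive overlap undermines it. Enrichment of Acta2 and Myh11 in sorted lectin-positive cells would confirm their muscle identity.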